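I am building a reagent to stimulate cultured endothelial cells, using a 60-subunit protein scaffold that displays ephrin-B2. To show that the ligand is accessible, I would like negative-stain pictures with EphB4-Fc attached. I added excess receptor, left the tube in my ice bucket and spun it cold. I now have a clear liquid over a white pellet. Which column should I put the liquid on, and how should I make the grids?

Hold on to that pellet, because the liquid may contain only spare receptor. BAFF 60-mer with the Fc fusion atacicept precipitates nearly completely on ice, yet returns to intact, coated particles at room temperature. Whether your pair does so is unknown, so resuspend the tube, warm a little on the bench and chill it again.

If it clears and then clouds, spin the rest at 4°C and dissolve the pellet in your binding buffer at room temperature. Check the liquid for scaffold before throwing it away. Clarify without cooling, then use a 24 ml Superdex 200 Increase at 0.6 ml/min, with buffer, column and collector at room temperature.

Keep the early peak off ice and confirm both proteins by SDS-PAGE. Stain at about 20 µg/ml with 2% uranyl formate, and compare with bare scaffold, since aggregates also elute early.

Suspect lasting crosslinks only if warming leaves the sample cloudy. In that case, try dilution, a larger receptor excess or monomeric EphB4.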